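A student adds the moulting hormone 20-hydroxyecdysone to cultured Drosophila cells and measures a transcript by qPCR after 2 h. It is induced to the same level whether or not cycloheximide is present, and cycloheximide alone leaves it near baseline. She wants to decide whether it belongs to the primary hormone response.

Repeat the comparison when the transcript first rises, before assigning it a class.

**Why is 2 h insufficient?** RNA suppressed earlier can catch up, even with a flat drug-only control. Evidence for this comes from mammalian cells, so she should check her own time course.

**What should she calculate?** At onset and later, she needs 1 − (combined − untreated)/(hormone − untreated), using linear expression. Values consistently below 0.2 support a primary response.

**What if half the induction is missing at 1 h?** The transcript is probably secondary, because full induction appears to require new protein.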